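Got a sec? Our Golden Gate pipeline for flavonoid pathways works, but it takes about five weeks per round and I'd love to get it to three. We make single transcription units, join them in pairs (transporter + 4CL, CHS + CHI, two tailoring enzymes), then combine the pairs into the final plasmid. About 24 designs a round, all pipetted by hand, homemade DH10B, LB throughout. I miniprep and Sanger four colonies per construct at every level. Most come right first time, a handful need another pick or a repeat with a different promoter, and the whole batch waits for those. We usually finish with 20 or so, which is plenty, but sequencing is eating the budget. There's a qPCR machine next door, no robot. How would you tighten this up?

Stop sequencing the intermediates and stop waiting for stragglers. Golden Gate from verified plasmid parts rarely introduces mutations, and you already finish with enough designs.

- Sequence new or PCR-derived parts once. For transcription units and pairs, pick two colonies and check by junction PCR or digest.
- Send one clone per final design for whole-plasmid nanopore sequencing, keeping a second in reserve. This also catches rearrangements between repeated promoters.
- Give each level a fixed cutoff and roll failures into the next round. Start 28 designs if you need a cushion, and rescue only units shared by many designs.
- If the stragglers are mostly transporter + 4CL, try pairing 4CL + CHS and transporter + CHI. Leaky expression and traces of aromatic acids in LB may trap CoA as a dead-end thioester, though this is untested for 4CL. CHS would release the CoA.
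- Grow minipreps in TB or 2xYT. High-copy clones picked early can often be prepped after eight hours and assembled that evening.
- Use master mixes, a multichannel and a bank of reusable units and pairs.

At three to four working days per level, that leaves time for final sequencing within three weeks. The qPCR machine can replace gels with SYBR colony PCR and melt curves, run against a known good clone.

For more speed, skip plating the transcription units: grow each transformation in selective liquid medium and miniprep the pool. This needs low empty-vector background and a different antibiotic at the next level, so try it on four designs first.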